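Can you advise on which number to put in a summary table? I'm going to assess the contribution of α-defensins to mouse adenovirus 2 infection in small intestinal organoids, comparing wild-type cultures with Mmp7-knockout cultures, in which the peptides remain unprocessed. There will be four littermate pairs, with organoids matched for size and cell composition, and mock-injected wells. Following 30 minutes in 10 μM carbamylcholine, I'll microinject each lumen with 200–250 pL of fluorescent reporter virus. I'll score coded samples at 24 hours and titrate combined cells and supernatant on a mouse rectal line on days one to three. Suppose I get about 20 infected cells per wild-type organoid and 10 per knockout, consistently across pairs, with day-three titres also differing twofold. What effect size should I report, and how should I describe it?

The obvious reading is a twofold effect, since 20 infected cells divided by 10 is two. The direction matters: organoids that can make mature α-defensins support more infection, so the peptides appear to help this virus despite their usual antimicrobial role.

What could undo that attribution is that the knockout lacks MMP7 throughout the culture. If the enzyme also made epithelial cells more permissive by another route, the comparison would overstate the contribution of defensins. That would require a second function large enough to change infection twofold within 24 hours. In uninjured mouse small intestinal epithelium, however, MMP7 is essentially a Paneth cell product, packaged in granules with the defensin precursors it activates. Most cells the virus encounters therefore lose an enzyme they were scarcely making. Its other substrates matter mainly in injury, inflammation and interactions with surrounding tissue, which have little role in these cultures. Matching size and cell composition also addresses the most plausible indirect effect, a difference in available target cells. Meanwhile, carbamylcholine releases Paneth granules into the very lumen you inject, making mature defensins the most direct difference the virus meets.

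For the table, use the wild-type to knockout ratio of infected cells per organoid at 24 hours, which is your closest measure of initial infection. Calculate the log ratio for each littermate pair and report the geometric mean ratio with its 95% confidence interval, using n = 4 pairs. List the day-three titre ratio separately as supporting evidence. Do not multiply the two, because twice as many initially infected cells can by itself explain twice the yield.

The straightforward reading holds, so report about 2-fold and describe it this way: "Infection was approximately twofold higher in wild-type than in Mmp7-knockout organoids (20 versus 10 infected cells per organoid), with a similar difference in day-three titre, supporting enhancement by mature α-defensins."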